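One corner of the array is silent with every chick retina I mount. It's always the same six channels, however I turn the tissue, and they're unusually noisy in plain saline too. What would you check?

This is a hardware fault, since it ignores the tissue and persists in saline. With six neighbouring channels, my bet is poor contact between the amplifier pins and array pads. Wipe both with isopropanol, let them dry and reseat the array, looking for salt crust or stuck pins.

If that fails, run another array in saline. If the noise disappears, your original has dirty or damaged electrodes or tracks. Try an enzyme detergent soak, such as 1% Tergazyme if the manufacturer allows it, then rinse well without touching the electrodes. Persistently high impedance suggests permanent damage.

If the same channels stay noisy, suspect the pins, cable or headstage, and confirm with the test probe before requesting repair. Meanwhile, ground or exclude those six and mount your best tissue away from that corner.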